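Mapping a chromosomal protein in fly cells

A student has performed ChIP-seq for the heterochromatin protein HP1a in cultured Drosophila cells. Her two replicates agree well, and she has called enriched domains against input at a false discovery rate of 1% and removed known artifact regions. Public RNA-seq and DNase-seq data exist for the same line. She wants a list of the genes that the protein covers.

When a protein binds accessible DNA, significant peaks outside open chromatin often fail independent validation, so only those overlapping DNase-sensitive regions should be kept. That reasoning depends on closed chromatin being an unlikely place to find the protein. HP1a, however, is a heterochromatin protein. Signal in compact regions is expected, and requiring accessibility would discard much of its real binding. The student should therefore proceed in the ordinary way. She keeps the significant domains supported by both replicates, whatever their DNase signal, and intersects them with the gene annotation.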